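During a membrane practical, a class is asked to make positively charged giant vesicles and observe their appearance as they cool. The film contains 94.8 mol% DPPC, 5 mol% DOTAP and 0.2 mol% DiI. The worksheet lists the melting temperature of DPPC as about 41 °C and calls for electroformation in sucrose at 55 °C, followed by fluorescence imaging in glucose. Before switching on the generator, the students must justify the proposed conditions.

**1. When is being above the melting temperature an inadequate guide?**

It falls short when a fluid mixture stops forming separate bilayers. Equimolar DOPE/DOTAP with around 5 mol% aromatic dye is such a case, because the dye encourages nonlamellar structures at room temperature and above. That blend is electroformed near 3 °C, where it is lamellar.

**2. Does the presence of DOTAP and DiI put this film in that category?**

No, it does not. The film contains no DOPE and is almost entirely DPPC, which strongly favors bilayers. Its dye is also present only as a trace. The relevant obstacle is ordinary chain freezing, and a chilled chamber would leave the film in a gel state that swells poorly.

**3. How should the class proceed?**

They should follow the worksheet and keep the chamber at 55 °C throughout growth, safely above the main transition. They can then cool the vesicles slowly, dilute them into glucose of matching osmolarity, and image those that settle. The familiar rule of swelling above chain melting is the right one here.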